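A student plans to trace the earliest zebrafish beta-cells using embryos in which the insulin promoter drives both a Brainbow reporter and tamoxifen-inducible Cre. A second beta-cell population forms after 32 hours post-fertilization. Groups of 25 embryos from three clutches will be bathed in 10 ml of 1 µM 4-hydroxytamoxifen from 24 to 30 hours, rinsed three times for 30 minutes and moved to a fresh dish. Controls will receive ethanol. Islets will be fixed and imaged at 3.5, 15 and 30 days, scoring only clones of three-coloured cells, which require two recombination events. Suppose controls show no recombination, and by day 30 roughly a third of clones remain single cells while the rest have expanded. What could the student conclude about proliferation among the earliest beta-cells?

The interpretation depends on whether the labelled cells really belong to the earliest population. Because 4-hydroxytamoxifen is lipophilic, some could remain in the yolk after rinsing and label beta-cells born after 32 hours. Ethanol controls would not reveal this, since they test only drug-independent recombination.

To create the apparent split, however, late labelling would have to supply a substantial share of the scored clones, approaching a third if it explained the single cells. Three long rinses and a fresh dish remove the external supply and much of the internal drug. A later-born cell must then switch on the insulin promoter, accumulate Cre and complete two recombinations, all while the remaining inducer declines. Requiring two events strongly favours cells that already contained Cre during the full dose. An occasional late clone is possible, but a third of the total is unlikely.

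Clone assignment is the other concern. Unrelated neighbours sharing a colour could mimic expansion, while separated sisters could mimic single cells. The small founding population and the restriction to rarer three-colour combinations make chance matches uncommon, and sisters should remain recognisable by hue within a compact islet. The 3.5-day samples also show how often matching groups exist before much growth has occurred. These errors could shift the proportions modestly, but are unlikely to produce either class outright.

The student could reasonably conclude that the earliest beta-cells differ in proliferative behaviour. About two-thirds of the surviving labelled founders divided, while about a third persisted to day 30 without expanding, consistent with prolonged quiescence. The 15-day samples would help establish when expansion occurred. These fractions describe surviving clones, and fixed samples cannot exclude the occasional division followed by loss of a daughter or show that the single cells are permanently unable to divide.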